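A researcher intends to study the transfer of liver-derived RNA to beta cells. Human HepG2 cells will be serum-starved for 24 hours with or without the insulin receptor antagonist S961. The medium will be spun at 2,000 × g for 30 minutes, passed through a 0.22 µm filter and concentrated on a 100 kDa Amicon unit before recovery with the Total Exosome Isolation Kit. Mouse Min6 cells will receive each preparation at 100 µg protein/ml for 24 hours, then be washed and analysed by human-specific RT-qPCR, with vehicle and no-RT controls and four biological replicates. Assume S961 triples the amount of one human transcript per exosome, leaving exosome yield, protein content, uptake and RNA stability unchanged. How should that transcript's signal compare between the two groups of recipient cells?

Polymer precipitation and dosing by protein work best when the recovered material is a consistent proxy for vesicles. HepG2 cells secrete abundant albumin and lipoproteins even without serum, and some will survive the 100 kDa concentration step and precipitate with the exosomes. A dose of 100 µg/ml is therefore not all exosomal protein. This would distort the comparison if S961 changed the number of vesicles per microgram, but with yield and protein content unchanged, both groups receive the same number.

The measurement also relies on the transcript being distinguishable from the recipient's own RNA and being carried mainly in vesicles. Human-specific primers meet the first requirement, with vehicle-treated Min6 cells checking mouse cross-reaction and no-RT controls checking DNA. An unchanged, nonvesicular pool of the transcript could compress the difference, but it would have to supply half the control signal to reduce threefold to twofold. That is unlikely for a typical transcript, since unprotected RNA degrades readily in medium and the recipient cells are washed.

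Washing may nevertheless leave some exosomes attached to the cell surface. Those vesicles carry the same threefold enrichment as the internalised ones, so they would increase both signals proportionally. This limits what can be claimed about delivery to the cytoplasm without changing the expected ratio.

With equal vesicle numbers, uptake and RNA stability, Min6 cells given the S961 preparation should show about three times the human transcript signal. That corresponds to a Ct roughly 1.6 cycles earlier after normalisation to a stable mouse reference gene, provided both signals lie within the quantifiable range. The result would show more cell-associated donor RNA, although it would not by itself establish that the RNA functions in the beta cells.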